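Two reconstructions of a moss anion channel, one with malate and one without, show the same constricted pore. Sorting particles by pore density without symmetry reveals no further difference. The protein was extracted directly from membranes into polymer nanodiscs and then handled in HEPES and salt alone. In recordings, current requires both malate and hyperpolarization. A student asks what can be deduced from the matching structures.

Maps reflect the states that particles occupy, and a ligand shifts those states by binding. For simple competition, its occupancy is L/(L + Kd(1 + C/Ki)), where L and C are ligand and competitor concentrations, and Kd and Ki are their dissociation constants. Cholesteryl hemisuccinate concentrated in micelles can make C/Ki large, because its succinate can bind malate sites.

These nanodiscs never encountered that additive, so its term vanishes, leaving L/(L + Kd). The ordinary reading stands: voltage is probably missing. Confirm that malate is saturating, then image polarized vesicles with and without it.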